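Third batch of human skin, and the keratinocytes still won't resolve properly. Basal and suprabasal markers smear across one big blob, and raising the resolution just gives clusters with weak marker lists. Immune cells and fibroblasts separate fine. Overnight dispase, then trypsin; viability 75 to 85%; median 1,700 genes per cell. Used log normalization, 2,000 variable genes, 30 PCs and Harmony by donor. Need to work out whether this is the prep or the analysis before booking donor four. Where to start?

My best bet is a real differentiation continuum, blurred by ambient keratin RNA. Keratinocytes rarely form tidy clusters, so higher resolution won't help, but 1,700 genes per cell should distinguish basal from spinous cells. I can test this with the existing data.

I'll start by plotting a basal score (KRT5, KRT14, COL17A1) against a suprabasal score (KRT1, KRT10, DMKN) for each donor. Opposing ends joined by intermediates with ordinary counts would mean the prep is basically fine. If most cells carry both, I'll check these in order:

1. Ambient RNA is likeliest if keratins also appear in immune cells or melanocytes from the same library. I'd run CellBender or SoupX on each library, starting from the raw matrices.
2. Damage or stress is likely if the leading PCs track mitochondrial fraction, low counts, FOS, JUN or HSPA1A. I'd remove the poor cells and exclude stress genes from the variable list.
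3. Incomplete dissociation would give double positives with unusually high counts and no markers of their own. Attached neighbors can push doublets well above the loading estimate, so I'd run scDblFinder per library with the expected rate raised to about 20%. Before removing suspects, I'd compare them with a synthetic mix of basal and suprabasal cells, remembering that some KRT14 and KRT10 coexpression is normal and cycling cells also have high counts.

Either way, I'll subset the keratinocytes and recompute variable genes and PCA, since the current PCs mostly describe differences between lineages. I'll try 10 to 20 PCs and resolution 0.2 to 0.5, one donor at a time. If the structure disappears only after Harmony, I'll lower theta or skip integration. If a clean gradient remains, I'll use broad labels and pseudotime, and book donor four.

The prep only needs changing if doublets are abundant or individual donors still look scrambled after cleanup. In that case, I'd keep dispase at 4°C, limit trypsin to 10 to 15 minutes at 37°C (slightly longer if microscopy shows attached pairs), quench promptly, wash twice, strain at 40 µm and remove dead cells. Splitting donor four between the old and revised protocols would separate prep from donor effects, and fixing a piece for KRT14 and KRT10 staining would show how much overlap is real.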